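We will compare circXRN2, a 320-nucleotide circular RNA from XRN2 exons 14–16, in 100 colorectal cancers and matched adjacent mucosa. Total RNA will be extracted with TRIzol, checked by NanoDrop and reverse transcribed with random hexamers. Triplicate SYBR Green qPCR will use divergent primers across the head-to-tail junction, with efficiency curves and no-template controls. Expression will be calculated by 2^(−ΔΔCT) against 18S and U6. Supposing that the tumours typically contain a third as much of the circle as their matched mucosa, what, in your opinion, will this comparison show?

Divergent primers face away from each other on the normal gene and its linear transcript, and give a product when the end of exon 16 is joined to the start of exon 14. Random hexamers suit this target because a circle has no poly(A) tail.

Could rearranged tumour DNA supply the same junction? A genomic duplication would almost always break within introns, leaving intronic sequence between the exons, so it would not give the short, precisely spliced amplicon. It would also have to recur in many of the 100 patients to move the typical result, and TRIzol removes most DNA. Finally, any extra template in tumours would raise their signal, whereas the finding is a fall. Rearrangement cannot explain it.

The comparison will show that circXRN2 is downregulated in colorectal cancer relative to matched mucosa. With efficiencies near 100%, the typical ΔΔCT will be about +1.6 cycles, giving a relative expression of about 0.33. A paired test on the ΔCT values from 100 patients should detect that threefold reduction comfortably.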